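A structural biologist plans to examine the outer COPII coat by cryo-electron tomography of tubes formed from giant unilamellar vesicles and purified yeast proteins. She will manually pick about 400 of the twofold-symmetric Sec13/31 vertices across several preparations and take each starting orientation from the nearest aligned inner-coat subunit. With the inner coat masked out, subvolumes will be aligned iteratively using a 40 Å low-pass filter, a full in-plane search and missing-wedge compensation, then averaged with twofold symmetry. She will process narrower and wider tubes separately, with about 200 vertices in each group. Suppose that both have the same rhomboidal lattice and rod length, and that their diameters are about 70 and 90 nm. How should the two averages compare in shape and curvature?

The averages should look much alike, each showing four rods converging on a twofold-symmetric, X-shaped vertex and bending towards the membrane. The narrower tubes should give slightly stronger curvature around the tube, although the difference may be barely visible.

The same lattice and rod length imply essentially the same packing at each vertex. Radii of about 35 and 45 nm make the narrower tubes roughly 30% more curved circumferentially, while both remain straight along their axes. At 15 nm from the vertex around the circumference, the surface drops by roughly 3.2 nm and 2.5 nm respectively. That difference of under 1 nm is subtle in averages of 200 vertices aligned at 40 Å, and modest hinging or rod flexure can accommodate it.

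Could starting from the inner coat force vertices rotated by 90° into a false common orientation? The full in-plane search lets each find its own rotation, with the inner coat masked and the missing wedge compensated, so those starting angles should not dictate the result. She should see one vertex architecture adapting to two tube widths.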